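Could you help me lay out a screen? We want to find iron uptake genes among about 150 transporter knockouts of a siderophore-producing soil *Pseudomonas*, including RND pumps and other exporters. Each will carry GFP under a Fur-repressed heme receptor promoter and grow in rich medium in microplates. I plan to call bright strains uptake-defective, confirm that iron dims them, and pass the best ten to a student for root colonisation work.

Use GFP to nominate candidates, and make the uptake call later. In *Vibrio cholerae* lacking its RND pumps, the heme receptor gene *hutA* rises in rich medium through the envelope stress regulator CpxR, while other Fur targets show no clear change. Retained siderophore may be taking iron from respiratory proteins, or it may be binding enough iron to create a slight shortage. Your organism could be wired differently, but exporter knockouts are where I would check hardest.

1. Run the screen with the parent on every plate, normalise fluorescence to cell density, and retest bright strains at a matched growth phase.
2. Measure the native receptor transcript and at least three other iron-regulated transcripts in each hit and the parent, using your screening medium. Choose Fur targets from separate operons. Add a Cpx-responsive gene appropriate to your species, such as *cpxP* if present. This panel will do the most to improve your shortlist.
3. Treat the parent with dipyridyl, starting at about 130 µM for one hour and adjusting as needed. Keep only Fur markers that respond, since an unresponsive marker tells you nothing by staying flat.
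4. Identify your isolate's *cpxR* homologue. Assay elevated targets in the parent, the knockout and a *cpxR* deletion of each. Loss of the rise shows dependence on that regulator, and the deletion in the parent reveals any baseline shift.
5. Drop iron dimming as your confirmation. In the *Vibrio* mutant, 500 µM iron turns Cpx off, so you would expect a dimmer reporter whichever regulator was responsible.

Where only the receptor rises and the rise requires *cpxR*, record Cpx-dependent expression and stop using that fusion to judge the strain's iron status. Keep unexplained lone rises aside. Send strains with several elevated Fur targets for direct iron uptake assays, and choose the student's ten from those that prove defective.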